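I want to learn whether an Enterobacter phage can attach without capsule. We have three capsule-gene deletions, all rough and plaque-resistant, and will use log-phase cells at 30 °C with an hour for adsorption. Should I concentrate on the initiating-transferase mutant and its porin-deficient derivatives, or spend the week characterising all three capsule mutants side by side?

**Best answer.** Your first option rests on one genetic lesion giving a true null. Lesions often leave some function, and a responsive assay can make that remainder look large. An overexpressed β2 adrenergic receptor labelled "uncoupled" still signals substantially, probably because the cell amplifies what little gets through.

For you, the remainder would be surface polymer, and the amplifier an hour of collisions with plentiful cells. Capsule-free attachment would be overestimated, and the porin work might be wasted.

I'd compare the three. In Klebsiella, a rough, plaque-resistant strain lacking even the initiating transferase WcaJ can retain large polysaccharide and adsorb most phage within an hour, while outwardly similar mutants adsorb almost none. Causation is unproven and reports conflict, so in Enterobacter this is just a possibility to check.

Match cell densities and titre free phage at 10 and 60 minutes, each against a cell-free tube. Run polysaccharide from about 10⁹ CFU of each mutant and the parent on 12% SDS-PAGE with alcian blue, comparing sizes. Binding that rises only where large polymer remains points to polysaccharide. Binding without detectable polymer is your cue to bring out the porin strains.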